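Reading hastily, I would credit all the clot shrinkage caused by the peptide GsMTx-4 to force-sensitive channels. But it also inhibits P2X1, a platelet receptor that helps clots grow, so the channels can look more important than they are.

I could misread clodronate liposomes too. Injected to kill macrophages in a mouse's abdomen, they travel on and kill most of the liver's, so an outcome might reflect either loss. Both tools do more than their labels promise.

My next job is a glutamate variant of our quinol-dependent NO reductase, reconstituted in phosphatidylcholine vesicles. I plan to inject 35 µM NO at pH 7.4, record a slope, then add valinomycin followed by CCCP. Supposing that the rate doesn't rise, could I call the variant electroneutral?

I too would be trusting a tool to do one thing. The gradient is my intended target, and the reductase is my P2X1. Valinomycin can inhibit this enzyme directly, so here the extra action opposes the expected response, and I could miss real charge transfer. Adding CCCP afterwards leaves the valinomycin in place. A flat result would be uninterpretable.

I'll first compare each ionophore, and the pair, with solvent on the variant in detergent. Fresh vesicles will then get 10 µM CCCP alone, provided it proves harmless. Because abundant NO can hold back uncoupled enzyme especially, I'll run separate coupled and uncoupled traces to exhaustion and read both at the same point, around 5–10 µM NO.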